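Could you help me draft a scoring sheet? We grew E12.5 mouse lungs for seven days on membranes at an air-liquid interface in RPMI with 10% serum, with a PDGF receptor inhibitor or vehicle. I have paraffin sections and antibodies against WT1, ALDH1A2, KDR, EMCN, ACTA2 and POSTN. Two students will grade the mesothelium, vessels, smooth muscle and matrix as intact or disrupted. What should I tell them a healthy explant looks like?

Leave a stained mesothelial rim out of your definition of healthy, even on the air-facing side. After a week in this culture, WT1 and ALDH1A2 can lose their embryonic patterns without any drug, so your students could end up failing normal lungs. KDR is also unreliable.

1. Stain vehicle explants alongside uncultured E14.5 lung, processed identically. Correct staining in the uncultured tissue alone points to a culture effect.
2. Build the sheet around EMCN for vessels, ACTA2 for smooth muscle and POSTN for matrix. These should resemble their patterns in the embryo, but keep each only if it does so across independent vehicle explants.
3. Enter the mesothelium as "not assessable" unless those controls validate its markers. Tell the students that missing, patchy or misplaced signal does not by itself show damage or drug action.
4. Have them grade coded vehicle sections, and revise any criterion that calls these disrupted.

The evidence for these marker failures is limited and qualitative, so let your controls decide. If the mesothelium is essential, test shorter cultures or validate an independent lineage label.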